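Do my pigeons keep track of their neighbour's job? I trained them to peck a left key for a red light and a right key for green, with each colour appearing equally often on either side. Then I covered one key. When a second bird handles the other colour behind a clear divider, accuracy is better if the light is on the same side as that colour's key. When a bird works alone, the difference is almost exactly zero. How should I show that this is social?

The natural first move is to test whether the compatibility effect differs between paired and solo birds. That test can come out significant just because the solo task failed. Your pigeons learned that every trial calls for a peck. A bird that always pecks the uncovered key is right for its own colour and wrong for the other, giving 50% on compatible and incompatible trials alike.

For each bird and condition, calculate the proportion of own-colour trials with a peck (H) and of other-colour trials with a peck (F). If both are close to one, your zero is uninformative.

In that case, teach go/no-go with a central light. Begin with forced-correct trials, then permit errors, feeding for correct pecks and correct withholding. Extend the wait from about a second to the full window, moving up after two consecutive 40-trial blocks at 80% correct. Retest all conditions, making sure H stays well above F.

An effect in lone birds would show that the neighbour is unnecessary. An effect only in pairs still needs a matched nonsocial control. The evidence comes from primates and is mixed, so check it in your own birds.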